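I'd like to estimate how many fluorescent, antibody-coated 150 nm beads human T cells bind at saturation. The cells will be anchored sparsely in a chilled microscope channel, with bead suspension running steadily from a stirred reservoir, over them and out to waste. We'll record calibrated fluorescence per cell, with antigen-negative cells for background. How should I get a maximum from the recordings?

Reading a limit from a levelling curve can mislead when a reagent has a small reactive fraction that gets used up. That is a possible reason why cells incubated once in a tube can stall at half their bead capacity with most beads still free, and need fresh beads to finish.

Such exhaustion requires the cells to keep drawing on the same portion of suspension. Yours passes them once and leaves, so unused beads, including the best binders, arrive throughout the recording. You can take the ordinary approach. Subtract the background, record until the specific signal is flat, and fit a saturating curve, such as b(t) = A(1 − exp(−kt)). Report A as the saturation load for the exposed cell surface under your flow conditions.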